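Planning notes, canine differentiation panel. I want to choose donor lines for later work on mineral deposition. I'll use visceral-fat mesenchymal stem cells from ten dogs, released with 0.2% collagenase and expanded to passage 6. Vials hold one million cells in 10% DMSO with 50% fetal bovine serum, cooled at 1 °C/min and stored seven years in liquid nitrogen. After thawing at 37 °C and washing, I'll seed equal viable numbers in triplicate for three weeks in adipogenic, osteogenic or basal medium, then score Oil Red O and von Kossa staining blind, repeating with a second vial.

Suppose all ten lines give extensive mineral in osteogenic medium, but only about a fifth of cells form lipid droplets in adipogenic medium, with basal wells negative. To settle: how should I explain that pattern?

The detail that stands out is weak fat formation alongside strong mineralisation in cells frozen for seven years. Could storage have damaged them or selected a subpopulation? Chemistry effectively stops in liquid nitrogen, so the duration matters little. Losses occur mainly during freezing and thawing, and this is a standard, gentle protocol. Equal viable seeding allows for those losses, and three weeks far exceeds the few days needed for recovery. Freezing would have to remove adipogenic cells preferentially in all ten lines while sparing mineralising ones, and there is little reason to expect that.

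I'll explain the pattern as strong mineralising capacity with limited adipogenesis under these culture conditions. Canine mesenchymal cells often respond modestly to standard adipogenic cocktails, and expansion to passage 6 can reduce that response further. Negative basal wells show that both outcomes depend on the induction media.

All ten lines remain candidates for the mineral work. I'll rank them by blinded von Kossa score and favour those that agree well between vials.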